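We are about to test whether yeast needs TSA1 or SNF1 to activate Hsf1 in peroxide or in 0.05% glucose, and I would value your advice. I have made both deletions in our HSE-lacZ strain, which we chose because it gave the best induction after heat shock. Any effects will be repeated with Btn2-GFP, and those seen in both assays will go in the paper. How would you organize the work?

Your reporter was chosen using heat, yet neither treatment is heat. HSE-lacZ may barely register low glucose, while Btn2-GFP and Hsp26-GFP may barely register peroxide, so demanding both assays could eliminate both responses.

Build both types in every background. First run dose and time courses for each stress in exponential wild type, calculating treated over matched mock signal. Score deletions with whichever reporter responds reproducibly, and verify Hsf1 dependence by mutating its HSEs. Published results are inconsistent, so let those courses show whether the split holds for you.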